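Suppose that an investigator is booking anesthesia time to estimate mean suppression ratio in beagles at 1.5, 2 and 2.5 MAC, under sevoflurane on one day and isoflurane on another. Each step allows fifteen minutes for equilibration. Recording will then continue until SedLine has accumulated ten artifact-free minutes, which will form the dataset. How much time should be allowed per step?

The schedule rests on a stopping rule that counts only approved observations. Such a rule is harmless if approval is unrelated to the outcome. When the outcome is a loss of signal, however, valid observations may be refused, and waiting for replacements merely fills the sample with less extreme ones.

In this case the clock could pause during flat EEG and restart during bursts. The dogs would spend extra time at doses that lower blood pressure, and the resulting ten minutes would understate suppression.

Canine SedLine recordings do sometimes show heavy suppression as artifact in the absence of movement. At 2.5 MAC sevoflurane, about half the recording may be flagged, far more than when awake, so ten minutes could take twenty to collect. Isoflurane at the same multiple can give profound suppression with less artifact than wakefulness. These rough expectations rest on little evidence, and the difference is unexplained. A step that finishes promptly is therefore no sign of light anesthesia.

The investigator should replace the stopping rule with a fixed window, booking twenty-five minutes per step: fifteen to equilibrate and ten to record. Raw EEG, suppression ratio and muscle activity are reviewed together afterwards, and flagged stretches are kept when they are nearly flat, with little muscle activity and acceptable impedance. Each dog is summarized at each dose before averaging, with and without exclusions.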